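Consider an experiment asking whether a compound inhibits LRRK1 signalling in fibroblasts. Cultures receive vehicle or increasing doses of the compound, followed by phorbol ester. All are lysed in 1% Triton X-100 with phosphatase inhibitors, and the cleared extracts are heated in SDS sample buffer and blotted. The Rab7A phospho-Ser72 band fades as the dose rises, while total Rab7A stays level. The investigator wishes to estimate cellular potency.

The customary approach is to extract with Triton and treat Rab7A phosphorylation as a report of kinase activity. Its weakness appears when LRRK1 has to work after extraction. Immunoprecipitates from 1% Triton contain a normal quantity of the enzyme but show little activity. Such assays call for 0.3% CHAPS or 1% digitonin, which leave it behaving more like recombinant protein.

In this example, however, the extracts went directly onto a gel. The phosphate was attached inside living cells, before any detergent was present, and no further catalysis is required. Triton is therefore suitable, and the ordinary analysis applies.

Divide phospho-Rab7A by total Rab7A in each lane, using exposures within the linear range. Express each ratio as a percentage of the stimulated vehicle control, plot it against log concentration, and fit an inhibition curve across independent experiments. The midpoint estimates cellular potency.

Changing to either milder detergent would roughly halve the recovery of both total and phosphorylated Rab7A. The investigator should keep the present buffer for the whole series.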